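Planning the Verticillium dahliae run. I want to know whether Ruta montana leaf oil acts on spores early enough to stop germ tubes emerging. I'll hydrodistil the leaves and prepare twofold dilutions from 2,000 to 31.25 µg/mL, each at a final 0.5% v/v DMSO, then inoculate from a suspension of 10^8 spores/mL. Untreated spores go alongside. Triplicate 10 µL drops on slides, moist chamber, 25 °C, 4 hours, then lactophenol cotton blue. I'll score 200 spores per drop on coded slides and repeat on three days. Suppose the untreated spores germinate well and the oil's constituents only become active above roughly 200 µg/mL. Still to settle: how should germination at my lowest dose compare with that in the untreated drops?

The lowest dose, 31.25 µg/mL, is about sixfold below the assumed threshold, so any substantial difference from untreated drops would need another cause.

DMSO is one candidate, because the untreated spores lack it. It can disturb membranes and delay germination, but this generally takes concentrations of a few percent. At 0.5% for four hours, an appreciable effect is unlikely, and a DMSO-only drop would readily confirm that.

The moist chamber also lets volatile oil constituents travel between drops. However, the weakest drop would need to gain roughly 170 µg/mL, while vapour from these tiny volumes is dispersed among the air, walls and wet lining. Neighbouring untreated drops would receive it too. Evaporation of oil or adsorption to tips and glass would only weaken an already inactive dose. Crowding evidently permits germination, since the controls do well, and lactophenol cotton blue stops growth and stains both groups alike after the germ tubes have formed.

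Germination at 31.25 µg/mL should therefore be high and essentially the same as in untreated drops, within counting variation. Inhibition should first appear at around 250 µg/mL and strengthen at higher doses.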